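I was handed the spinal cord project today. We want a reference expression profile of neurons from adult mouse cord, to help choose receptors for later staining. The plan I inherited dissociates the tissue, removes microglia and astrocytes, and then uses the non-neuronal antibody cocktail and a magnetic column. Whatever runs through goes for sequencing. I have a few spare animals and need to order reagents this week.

Nothing in this plan actually selects for neurons, so a receptor on any poorly labeled cell could end up on my list. In adult brain, the cocktail can give 90% purity or higher, but sometimes leaves oligodendrocytes or endothelial cells. Results are inconsistent between labs, and I need my own check for cord.

I'll use the spare animals for RT-qPCR, setting Olig2, Pecam1 and Cldn5 against Map2 and Tubb3, with Aif1, Gfap and Rgs5 covering other stragglers.

If Olig2 is prominent, I'll try anti-O4 MicroBeads before the cocktail. If the endothelial pair is prominent, I'll include about 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads for 12 minutes at 2–8°C. That fix has only slight support, so I'll withhold it from half the suspension and see whether the treated half has a larger Ct(Cldn5) − Ct(Map2).

The library kit can wait until I've counted cells and measured RNA, since even brain yields vary roughly twentyfold or more. If I can't reach about 100 ng, every sample gets the same low-input preparation.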